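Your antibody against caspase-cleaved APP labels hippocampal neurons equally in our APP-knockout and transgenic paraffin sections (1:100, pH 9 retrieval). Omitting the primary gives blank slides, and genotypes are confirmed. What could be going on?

Equal staining in the knockout means the antibody is almost certainly binding something other than cleaved APP under these conditions. The blank no-primary slides only clear the detection system.

The likeliest cause is off-target binding encouraged by concentrated primary and strong retrieval. Run both genotypes side by side at 1:100, 1:300, 1:1000 and 1:3000, comparing pH 9 with citrate pH 6 and keeping development time fixed. You want a condition where the knockout clears and the transgenic stays positive.

If both fade together, suspect cross-reactivity, perhaps with a similar cleaved end on another protein. Genuine cleaved APP may also be too scarce to see. To distinguish these, stain paraffin-embedded pellets of APP-expressing cells with and without an apoptosis inducer, ideally alongside the noncleavable D664A mutant. Selective staining of the induced wild-type cells would suggest the antibody works but your tissue has little target. Peptide competition won't settle it, because it can block cross-reactive binding too.

If nothing separates the genotypes, don't quantify this staining. Send technical support the images and lot number, and request another lot or a refund. The fallback is an independent antibody or immunoprecipitation of APP followed by a blot for the cleaved end, again with knockout controls. A cleavage-site antibody that misleads on sections may still work on a denaturing blot, where you can check the band's size. Confirm that yours detects caspase-digested but not intact recombinant APP. Even then, a missing band in brain is inconclusive, since detecting the recombinant fragment doesn't guarantee detecting the tissue form. Caspase-digested transgenic lysate helps check that.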